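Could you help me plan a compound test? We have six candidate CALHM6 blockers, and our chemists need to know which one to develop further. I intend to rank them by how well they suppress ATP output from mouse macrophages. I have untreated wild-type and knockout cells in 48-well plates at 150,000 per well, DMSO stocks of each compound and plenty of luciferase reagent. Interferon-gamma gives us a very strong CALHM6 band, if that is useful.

Most people would induce with interferon-gamma and then strip out calcium for a few minutes. That works for CALHM1, but it would leave you no detectable CALHM6 signal to block, and you would be ranking effects on background. The likely explanation is that the induced protein has yet to reach the surface.

Use your untreated cells in their usual calcium-containing medium. For each compound and the DMSO control, set up both genotypes with and without 50 µg/ml poly(I:C) plus 100 ng/ml LPS. Give every well 1 mM ARL 67156 from the outset to restrain ATP hydrolysis. Leave the medium on for three hours at 37°C, then measure its ATP against nanomolar standards containing the same medium and compound.

Let D be the wild-type gain on stimulation minus the knockout gain. Rank by percentage inhibition, 100 × (1 − D with compound / D with DMSO).

Experience with this assay is slight, so first establish a reproducible D with DMSO. Check LDH and ATP spike recovery for every compound. A hit might affect activation or trafficking, so pore block needs separate evidence.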